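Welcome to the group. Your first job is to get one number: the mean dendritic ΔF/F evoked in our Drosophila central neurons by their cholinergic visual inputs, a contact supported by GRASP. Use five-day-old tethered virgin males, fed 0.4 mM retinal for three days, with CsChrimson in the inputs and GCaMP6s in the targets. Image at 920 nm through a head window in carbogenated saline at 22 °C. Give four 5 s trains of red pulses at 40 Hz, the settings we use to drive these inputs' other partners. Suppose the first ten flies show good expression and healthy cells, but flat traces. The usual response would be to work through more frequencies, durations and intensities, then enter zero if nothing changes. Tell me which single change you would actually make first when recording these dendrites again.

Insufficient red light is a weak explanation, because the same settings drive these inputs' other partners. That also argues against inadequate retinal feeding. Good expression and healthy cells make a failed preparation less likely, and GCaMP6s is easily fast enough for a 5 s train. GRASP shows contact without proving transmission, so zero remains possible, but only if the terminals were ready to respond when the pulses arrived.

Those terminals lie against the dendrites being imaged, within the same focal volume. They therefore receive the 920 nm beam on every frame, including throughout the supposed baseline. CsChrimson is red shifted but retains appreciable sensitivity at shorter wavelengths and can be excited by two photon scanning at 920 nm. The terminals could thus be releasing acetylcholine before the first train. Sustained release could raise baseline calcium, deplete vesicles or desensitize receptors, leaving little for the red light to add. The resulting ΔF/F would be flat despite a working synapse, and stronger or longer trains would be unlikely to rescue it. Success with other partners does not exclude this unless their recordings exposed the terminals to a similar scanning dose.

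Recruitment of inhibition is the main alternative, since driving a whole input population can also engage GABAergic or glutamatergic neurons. The two explanations can be compared by what each should leave in the existing recordings. Scanning strong enough to exhaust a working synapse would probably raise calcium when the beam first arrives, and no such rise is described, although the opening frames deserve a look. Inhibition need leave no trace. It could reduce release from the terminals or hold the dendrites below the voltage at which calcium channels open, and GCaMP shows little of either from a low baseline. Stronger trains might also recruit more inhibition along with the excitation, so the whole sweep could stay flat despite a real connection. This does not prove masking, but it makes removing inhibition the more informative use of the next flies, especially as cholinergic transmission can be left available.

The first change should therefore be to block inhibition. Bathe the brain for about 15 minutes in saline with starting doses of 150 µM picrotoxin, for chloride channels gated by GABA or glutamate, and 50 µM CGP54626, for metabotropic GABA receptors, then repeat the same four trains. Disinhibition can release spontaneous activity, so accept only responses locked to the stimulus and absent from identically treated flies lacking CsChrimson. Report that ΔF/F separately from the value in plain saline. Continued silence would remain inconclusive.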